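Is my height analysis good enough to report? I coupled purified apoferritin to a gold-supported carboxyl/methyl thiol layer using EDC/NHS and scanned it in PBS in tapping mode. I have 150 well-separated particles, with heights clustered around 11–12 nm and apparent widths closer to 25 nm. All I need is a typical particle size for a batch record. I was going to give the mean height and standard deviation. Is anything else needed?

Yes, that analysis is fine, and you can go ahead with the scans you have.

This coupling surface becomes a concern with soft, membrane-bound objects such as exosomes. Their membranes can be pulled flat, and rupture or selective attachment may leave a population that looks far too small even after a volume correction. For those samples, one would try poly-L-lysine and glutaraldehyde on mica and check the sizes independently.

You have apoferritin, which is a rigid protein shell with no lipid membrane to spread or burst. The heights of such particles depend much less on the anchoring surface, and yours fit its known outer diameter of about 12 nm. There is no reason to prepare a different substrate.

Level each image with the particles masked, measure each peak relative to the neighboring background, and report the mean, standard deviation and count. State the buffer, imaging mode and coupling chemistry too. Use height as your size measure, because the larger widths are what you would expect from the finite size of the tip.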